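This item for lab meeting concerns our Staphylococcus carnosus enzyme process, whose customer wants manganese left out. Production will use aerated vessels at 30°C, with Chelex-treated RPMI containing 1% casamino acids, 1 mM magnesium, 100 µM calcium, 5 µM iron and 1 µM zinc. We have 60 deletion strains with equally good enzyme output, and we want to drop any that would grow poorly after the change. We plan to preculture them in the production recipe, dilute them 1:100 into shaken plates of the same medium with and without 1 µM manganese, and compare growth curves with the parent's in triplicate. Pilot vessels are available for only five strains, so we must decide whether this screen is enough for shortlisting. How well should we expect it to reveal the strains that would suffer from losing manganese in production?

The screen will mislead if cells in the plates have more manganese, or need less of it, than cells in production.

Carryover is the first candidate. Cells grown with manganese can store enough to hide a defect for several generations. Here, however, the preculture already uses the production recipe, so stores from the stock are diluted before the further 1:100 transfer.

The medium could also supply traces, since casamino acids and salts added after Chelex treatment may contain manganese. But production uses the same recipe, so a strain sustained by those traces should be sustained there too. Likewise, any substitution by iron or magnesium, or competition from zinc, occurs at the same concentrations in both settings. Steel vessels might release a little manganese, which would ease the shortage.

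Demand is harder to match. Staphylococci use manganese to defend against superoxide, so a static, oxygen-poor culture could conceal a weakness. These plates are shaken, which should expose it during early aerobic growth. Wells may still become oxygen-limited at high density, leaving some risk of missing a defect that appears only under sustained aeration.

The readout also suits the decision. The 1 µM control separates manganese dependence from general sickliness, the parent provides a benchmark, and triplicate curves should resolve substantial changes in lag, rate or yield. A strain that struggles in preculture may start with fewer cells, but that is itself evidence against using it. Subtle defects could escape, but the aim is to drop poor growers.

The screen is enough for shortlisting and should reveal most strains that would suffer appreciably. Confidence is fairly high for large defects and lower for ranking near ties. It should go ahead at the production temperature of 30°C, with the five strains that grow best without manganese advancing to the pilot vessels.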